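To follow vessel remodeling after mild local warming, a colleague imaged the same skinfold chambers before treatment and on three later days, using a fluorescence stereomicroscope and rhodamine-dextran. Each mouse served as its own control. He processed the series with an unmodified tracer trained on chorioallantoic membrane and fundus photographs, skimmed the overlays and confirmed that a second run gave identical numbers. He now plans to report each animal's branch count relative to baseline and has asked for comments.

He should first magnify the overlay on the widest vessels at every time point. Each should have one centerline and one marker per real fork. A tracer with this training can fill a thick lumen with false loops and count forks repeatedly, inflating branches up to roughly tenfold while length and overall appearance stay plausible. That figure rests on little evidence, so he needs his own comparison.

Dividing by baseline cancels only a constant proportional error. If warming widens vessels, the error may grow and mimic new branching. Identical reruns show only that the software is deterministic.

One rater who has not seen the overlays should mark wide-vessel and fine-vessel regions from each day, under a fixed rule about capillaries. He can then tally false internal junctions, duplicates, artifacts and misses, calculate automated/manual by day, and plot manual minus automated against their mean for both branches and length. A stable ratio may justify his relative changes. If false junctions are common or vary by day, he should count manually, retrain, or report validated length.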